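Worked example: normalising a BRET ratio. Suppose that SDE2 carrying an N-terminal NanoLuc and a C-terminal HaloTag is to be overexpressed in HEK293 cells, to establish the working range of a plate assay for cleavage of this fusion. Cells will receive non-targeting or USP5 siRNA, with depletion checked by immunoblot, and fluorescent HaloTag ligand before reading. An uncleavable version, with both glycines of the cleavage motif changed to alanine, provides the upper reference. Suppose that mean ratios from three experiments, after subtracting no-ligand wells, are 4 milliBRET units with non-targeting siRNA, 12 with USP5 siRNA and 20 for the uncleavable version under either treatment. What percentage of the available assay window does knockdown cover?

Knockdown covers 50% of the available window.

Cleavage separates the NanoLuc donor from the labelled HaloTag acceptor, so the ratio rises as more reporter remains intact. The lower reference is the normally processed reporter with non-targeting siRNA, at 4 milliBRET units, and the upper reference is the uncleavable version, at 20. The window is therefore 20 − 4 = 16 units. Knockdown raises the ratio by 12 − 4 = 8 units, and 8 ÷ 16 × 100 = 50%. Background has already been subtracted, so no further correction is needed.

A tagged, overexpressed protein might be processed differently from native SDE2. That would matter for a claim about the endogenous protein, but the aim here is to measure the working range for this fusion, and all three values come from the fusion or its matched mutant. The uncleavable version also stays at 20 under both treatments, which argues against a general effect of the siRNA on BRET.

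USP5 depletion thus moves the signal halfway from baseline to the uncleavable ceiling.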